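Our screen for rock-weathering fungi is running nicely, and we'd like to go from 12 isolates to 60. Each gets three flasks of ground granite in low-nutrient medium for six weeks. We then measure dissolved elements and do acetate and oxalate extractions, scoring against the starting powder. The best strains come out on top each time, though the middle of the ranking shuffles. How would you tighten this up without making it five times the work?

I'd run it in two stages: screen all 60 in single flasks on dissolved elements only, then give the best 12 to 15 your full triplicate treatment. That comes to roughly 120 flasks with controls, and extractions on only about 50. Your winners already repeat, and the middle probably shuffles because those strains differ by less than the flask-to-flask noise, so report them as a tier.

The most useful change is to score against uninoculated flasks incubated alongside, rather than the starting powder. Granite releases elements in sterile medium too, so your dissolved score includes some weathering the fungi didn't do. The extractions can err the other way. Freshly ground rock yields to both reagents, probably from fines and fresh surfaces that wear away during incubation, so subtracting the starting powder can understate new material or even give negative values. Report the extractable pools relative to the sterile flasks, separately from the dissolved score, and examine the grains before calling any difference secondary minerals. Put three sterile controls in every batch, plus a strong and a weak reference strain in duplicate so that you can compare batches.

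To cut the noise, use one homogenised lot of granite, sieved to a narrow range such as 63 to 125 µm and washed free of fines. Washing won't reliably remove that extraction background. Standardise the inoculum by spore count or equal plugs from colony margins, randomise shaker positions, and weigh the flasks to correct for evaporation. Choose your score beforehand. Dissolved Si is a good main measure, with K, Mg and Al as support if the medium contributes little of them. Use plastic flasks if you rely on Si, and record final pH, which cheaply flags the acid producers.

Dissolved elements alone can undersell a strain that takes them into its mycelium or precipitates them, as oxalate producers do with Ca. Freeze the solids from every first-round flask, and promote a few isolates with heavy growth or low pH despite modest scores. For the finalists, include biomass and rock-free controls. Before committing, rescore your existing 12 from single flasks using only the solution data. If the same winners emerge, the shortcut is safe, and if not, use duplicates or keep the acetate step.

If shaker space is the limit, use vented 50 mL tubes at the same rock-to-medium ratio, checking first that your reference strains behave the same.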